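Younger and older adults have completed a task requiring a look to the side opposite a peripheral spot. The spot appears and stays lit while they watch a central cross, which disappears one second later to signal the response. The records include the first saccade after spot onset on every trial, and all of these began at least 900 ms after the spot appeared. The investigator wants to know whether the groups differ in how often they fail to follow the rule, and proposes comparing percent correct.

Start from how an average is produced. Let t be saccade onset minus cue onset, a(t) the accuracy at that time, and w(t) the fraction of trials launched then. Overall accuracy is the sum of w(t) × a(t) across time bins.

This sum is ambiguous when responses fall where a(t) changes steeply. In macaque gap tasks and urgent human tasks, accuracy starts at chance, dips near 100 ms as the cue captures gaze, and then recovers. In non-urgent human tasks, reflex-like errors often occur at 160–250 ms. An average covering those times mixes capture, lapses and timing. Separating them requires a go signal that can precede the cue, retention of fast responses, and comparison of whole curves.

Here, every t is at least 900 ms, far beyond either range. Thus a(t) should equal its plateau value, p. Because the weights add to one, the sum reduces to p, regardless of who responds sooner. Percent correct estimates the plateau, and 1 − p is the lapse rate the investigator wants. The proposed analysis is right.

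1. Label first saccades within 45° of the goal as correct and those within 45° of the spot as errors. Tabulate intermediate directions separately.
2. Calculate correct / (correct + errors) for each person.
3. Estimate the difference between the group means, with a confidence interval obtained by resampling people within groups.
4. Confirm that the conclusion survives a different angular window.
5. Report the result as a comparison of rule failures with ample preparation time. It does not measure early capture.

Error timing is not consistent across laboratories, so check the flatness assumption by comparing earlier and later responses in the existing records. This question needs no new gaps, deadline or curve fitting.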